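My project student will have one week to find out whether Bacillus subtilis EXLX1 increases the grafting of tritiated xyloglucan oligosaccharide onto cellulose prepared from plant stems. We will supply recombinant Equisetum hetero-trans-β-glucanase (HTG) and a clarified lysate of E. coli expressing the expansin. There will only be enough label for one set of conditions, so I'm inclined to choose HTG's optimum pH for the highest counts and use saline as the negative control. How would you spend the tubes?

Spend them at pH 4.5, where EXLX1 helps HTG most. The benefit is moderate at pH 6–6.8 and all but vanishes at the enzyme's optimum of 5.5, so your student could get high counts and wrongly report an inactive expansin.

Replace the saline control with matched empty-vector lysate, or any effect of the extract will be attributed to EXLX1. Every reaction also needs bovine serum albumin (BSA) to account for simply adding protein.

Working in triplicate, moisten 20 mg of washed, alkali-treated cellulose with 20 µl of phosphate-buffered saline containing 400–800 ng of expansin or control lysate. Add 10 µl containing HTG, 1 kBq of oligosaccharide, 0.1% BSA and 0.45 M sodium succinate, adjusted beforehand so that a larger mock mixture reads pH 4.5. Include inactive-HTG blanks.

Incubate sealed at 22°C for 24 hours, within the linear range, then stop with 30% formic acid, wash with alkali, rinse and count. Have your student divide blank-corrected expansin counts by blank-corrected control counts, and report stimulation when that ratio repeatedly exceeds 1.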